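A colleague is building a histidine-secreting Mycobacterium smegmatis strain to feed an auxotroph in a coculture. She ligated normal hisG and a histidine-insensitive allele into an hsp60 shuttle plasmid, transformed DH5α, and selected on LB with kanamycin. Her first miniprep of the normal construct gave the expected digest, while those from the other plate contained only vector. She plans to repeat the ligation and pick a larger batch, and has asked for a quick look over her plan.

Repeating the ligation is sensible, but most of it should go directly into M. smegmatis. Her successful control suggests that the reagents and cells work. Because hsp60 drives expression in E. coli, cells receiving the deregulated enzyme may never form colonies, leaving her to pick through empty vectors. LB cannot be assumed to prevent that. Feedback-resistant TrpE can behave this way, though the mechanism is unproven and HisG is only an analogy. Small parallel DH5α transformations would show whether her pattern repeats.

She should prepare competent mycobacteria, ligate into dephosphorylated vector, and desalt into water. Reasonable initial settings are 2.5 kV, 25 µF and 1,000 Ω with a 0.2 cm cuvette. The complete recovery should be spread on 25 µg/mL kanamycin and left for three to five days, beside a no-insert control that indicates how many colonies need testing.

Candidates need junction PCR, followed by digestion and sequencing of amplicons covering the promoter and all of hisG. Returning the plasmid to DH5α risks losing it again. She should confirm histidine secretion before starting the coculture.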